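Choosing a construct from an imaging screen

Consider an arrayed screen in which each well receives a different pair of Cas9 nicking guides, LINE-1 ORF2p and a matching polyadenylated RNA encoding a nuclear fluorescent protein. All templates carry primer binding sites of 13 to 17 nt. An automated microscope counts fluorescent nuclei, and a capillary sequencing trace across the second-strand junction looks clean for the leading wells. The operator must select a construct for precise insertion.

Declaring the top well precise could overlook errors in about half of its first-strand junctions. ORF2p is drawn to poly(A) and accepts imperfect primers, so it apparently often begins on the tail. Neither fluorescence nor the opposite junction reveals this.

Rebuild the leading candidates with both binding sites near 30 nt, which can bring first-strand accuracy to around 80% without lowering yield. At 50 nt, yield tends to suffer. Because these figures are poorly established across loci, deep-sequence each junction separately and rank constructs by both their indel-free read fractions and their insertion rate.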